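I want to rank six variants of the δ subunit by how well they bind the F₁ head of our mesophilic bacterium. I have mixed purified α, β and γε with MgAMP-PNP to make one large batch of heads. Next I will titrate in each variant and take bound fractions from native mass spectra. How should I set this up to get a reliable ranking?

Normally you would titrate straight away, but that assumes your heads are complete. AMP-PNP can yield only α₂β₂γε, and δ apparently needs the full ring, so every variant could look defective. Adding the third αβ pair seems unusually sensitive to nucleotide identity, even without needing hydrolysis.

First assemble parallel samples with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Look for α₃β₃γε at identical settings, using ATP as the positive control. Titrate only confirmed rings, trying ADP or ATPγS first. Findings vary between laboratories, so verify this for your enzyme.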